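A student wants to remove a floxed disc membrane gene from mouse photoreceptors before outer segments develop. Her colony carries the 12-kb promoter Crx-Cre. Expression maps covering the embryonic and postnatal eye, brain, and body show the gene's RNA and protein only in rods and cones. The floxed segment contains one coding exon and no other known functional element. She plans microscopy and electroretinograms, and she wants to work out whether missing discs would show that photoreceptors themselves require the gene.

Most people would start with the Cre line already in the colony, and following how the phenotype arises shows that this is right here.

Deletion directly harms a tissue only when two conditions hold: Cre recombines there, and that tissue needs the gene. Call the first set of tissues C and the second N. Primary defects can arise only in their overlap, C ∩ N.

For the 12-kb driver, C includes photoreceptors, retinal pigment epithelium, and parts of the brain. For an essential housekeeping gene, N includes all of these. The overlap then extends beyond photoreceptors, and retinal whorls or stunting can be mistaken for consequences of photoreceptor loss of function. That situation calls for the 219-kb BAC-Crx-Cre, which has no detectable activity in the pigment epithelium.

Her gene, however, is expressed only in rods and cones. Removing its exon elsewhere takes away nothing those cells use. The overlap therefore contains photoreceptors at most, and changing drivers would not narrow it. She can proceed as usual.

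1. Mate Cre-positive flox/+ animals with flox/flox animals. For unlinked loci, the knockout fraction is 1/2 × 1/2 = 1/4. Another quarter are Cre-negative flox/flox controls.
2. Stain retinal sections to establish that both rods and cones have lost the protein.
3. On postnatal day 9, examine the layers by histology, and inspect basal bodies, connecting cilia, and the earliest discs by electron microscopy.
4. Record electroretinograms at about day 15 to measure function.
5. Count rows of photoreceptor nuclei at about day 17. A weak response can reflect either defective cells or missing cells, so the recording needs this anatomical check.

If the photoreceptors are present on day 9 but lack the discs seen in controls, she can conclude that they need the gene to form discs.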